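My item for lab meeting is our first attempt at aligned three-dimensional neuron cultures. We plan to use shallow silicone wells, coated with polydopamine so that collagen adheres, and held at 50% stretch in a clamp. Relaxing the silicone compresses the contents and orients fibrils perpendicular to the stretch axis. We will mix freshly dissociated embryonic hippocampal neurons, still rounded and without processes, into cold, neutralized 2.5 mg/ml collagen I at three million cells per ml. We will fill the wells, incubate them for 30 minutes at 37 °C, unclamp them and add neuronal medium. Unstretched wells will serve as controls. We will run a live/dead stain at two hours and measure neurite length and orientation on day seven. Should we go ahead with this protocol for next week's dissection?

How much deformation are we delivering, and to what? Going from 1.5 times resting length back to 1 compresses the contents by a third, while the silicone widens by about a fifth. A fibril following that motion turns from 45 degrees to roughly 60 degrees from the stretch axis. That is useful, provided the fibrils can turn and stay turned.

Slippage would defeat it, but polydopamine addresses that. Tearing neurites is no concern because the cells have none yet. Oxygen should cross half a millimetre of gel in a couple of minutes, so shallow wells at this density seem reasonable.

The timing bothers me more. As I know collagen, a small volume warms within a minute or two, forms fibrils over the next several minutes, and is largely set by thirty. If we release before fibrils exist, we only move liquid. If we release while they are loosely connected, they can rotate, flow around the cells and be locked in by further assembly. At thirty minutes, we instead squeeze a finished network bonded to its walls. Collagen fibrils buckle at a few percent compression, and we would impose 33%, risking wrinkling, expelled water and patchy alignment.

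The neurons would also be caged by then, with bodies about ten microns wide in pores of a few microns. Unclamping in a tenth of a second gives a strain rate near three per second, plausibly enough to injure them. Being rounded may help, but does not uncouple them from the mesh. Our two-hour stain would reveal damage only after we had spent the dissection, and could miss delayed death.

I cannot be sure late release would fail, but I think it is risky enough to change. I will propose keeping next week's dissection and unclamping gently during partial gelation, probably around five minutes, then completing the thirty-minute incubation before adding medium. Because that window depends on our collagen batch, I will time it this week in cell-free wells, choosing the earliest release that leaves lasting fibril alignment.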